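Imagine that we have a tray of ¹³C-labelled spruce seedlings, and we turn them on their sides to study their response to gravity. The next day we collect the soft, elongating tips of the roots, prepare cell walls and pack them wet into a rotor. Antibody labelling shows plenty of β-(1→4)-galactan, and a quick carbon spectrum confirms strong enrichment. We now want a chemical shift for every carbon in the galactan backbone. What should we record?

A tilted conifer may make you think of compression wood, which forms beneath a leaning woody stem. In that tissue, galactan is relatively immobile and disordered, even if it has never dried, and INADEQUATE gives only fragments of an assignment. There you would record cross-polarisation spin diffusion spectra with 30 ms mixing and subtract opposite-wood slices at 78.5 and 69.5 ppm.

But look at what we collected. Elongating root tips consist almost entirely of cells with primary walls. Their hydrated galactan moves freely, so its carbons relax quickly and give narrow lines.

We therefore run ordinary direct-polarisation INADEQUATE with a recycle delay of about 2 s. That short delay favours galactan and suppresses much of the slowly relaxing cellulose. Find C1 near 105 ppm, then find C2 on the same double-quantum row, which lies at the sum of their shifts. Keep walking, bond by bond, through C4 near 78.5 ppm until you reach C6 near 62 ppm. Once all six carbons connect, you have your assignment.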